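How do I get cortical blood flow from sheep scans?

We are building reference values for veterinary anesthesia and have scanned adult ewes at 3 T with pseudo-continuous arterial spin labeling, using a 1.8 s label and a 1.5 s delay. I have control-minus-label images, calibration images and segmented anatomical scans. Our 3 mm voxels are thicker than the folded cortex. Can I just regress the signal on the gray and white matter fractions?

That would probably overstate cortical flow. Labeled water enters cerebrospinal fluid (CSF) and lingers, because T1 there is about 4.3 s. A two-tissue fit credits most of that signal to gray matter (GM), even at ordinary delays.

Resample the GM, white matter (WM) and CSF fractions onto your perfusion grid. In each 5×5 in-plane neighborhood, solve by least squares:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

Each voxel supplies its difference signal ΔM and three fractions p. The unknowns m are the pure signals. Quantify flow from mGM as usual. Discard mCSF, which also collects arterial signal and cannot measure blood–CSF exchange.

In people, expect omitting CSF to add roughly 10% in cortex and 30% in choroid plexus, with somewhat less to gain for single-delay work like yours. Sheep may differ, and the evidence for better accuracy comes only from simplified simulations. To check, fit with and without CSF and map the difference. The reductions should follow sulci and ventricles and fade in voxels above 90% GM.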